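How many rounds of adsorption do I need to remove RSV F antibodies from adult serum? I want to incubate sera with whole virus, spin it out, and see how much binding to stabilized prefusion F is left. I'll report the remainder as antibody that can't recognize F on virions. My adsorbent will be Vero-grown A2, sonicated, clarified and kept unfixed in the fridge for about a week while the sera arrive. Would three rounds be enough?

Change the adsorbent before counting rounds. After a week at 4 °C, that virus will have next to no prefusion F, and it may have had little following sonication. It can still remove antibodies that bind both conformations while leaving prefusion-specific ones behind. You could then mistake those for antibodies that cannot recognize virions.

Collect the sera first. Then take the virus at 60–63 hours, scrape and clarify cold with no sonication, and adsorb the same day. If the dates won't line up, put the fresh harvest in roughly 0.05% formaldehyde for 24 hours at 25 °C and dialyze it into 550 mM NaCl, which slows the decay. Verify inactivation separately, and bring the salt back to assay strength when you add serum.

Even gentle harvests can be poor, so titrate yours in a sandwich ELISA beside stabilized prefusion F, and divide the concentration found with AM22 by that found with motavizumab. Once you have a batch with a high ratio, adsorb alongside a mock-treated serum, and continue until another round removes no more binding.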